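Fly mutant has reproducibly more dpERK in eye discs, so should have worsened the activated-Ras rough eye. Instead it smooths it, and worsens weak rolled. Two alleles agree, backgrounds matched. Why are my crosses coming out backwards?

Your crosses are probably right. Both say the mutant reduces ERK output, and dpERK measures phosphorylation, which can rise as output falls.

- Most likely, your gene acts at or below ERK, and losing it weakens negative feedback through Argos, Sprouty or Mkp3. Their expression should fall.
- Active ERK may be stuck in the cytoplasm, which would lower the nuclear share of dpERK.
- The extra dpERK may be in different cells from those determining the eye phenotype, which Elav co-staining should help reveal.

Make mutant clones and compare dpERK localization and argos-lacZ with neighboring tissue. High dpERK with low reporter in the same cells supports a downstream block. If that's ambiguous, count R7s in your crosses and check that the mutant doesn't simply reduce Ras transgene expression.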